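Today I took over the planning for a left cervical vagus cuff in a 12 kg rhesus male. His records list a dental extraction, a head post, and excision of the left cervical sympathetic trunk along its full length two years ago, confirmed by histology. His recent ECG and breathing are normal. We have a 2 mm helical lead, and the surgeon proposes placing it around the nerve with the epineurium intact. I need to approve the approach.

I will keep the epineurium intact, as proposed, because protecting the fascicles matters most here. The reason to open it in a rhesus is that the sympathetic trunk can be fused with the vagus, putting both in the cuff and possibly making the heart speed up. This animal's left trunk has been removed along the whole neck. There is nothing to separate, and searching inside the nerve would only risk injury.

We will free about 3 cm, taking care around any scar, seat the two contacts followed by the anchor, and check impedance.

The routine functional test follows, with him breathing on his own under propofol. I will use 30 Hz biphasic pulses of 100 µs per phase, on for 30 seconds and off for at least 30, beginning at 0.2 mA. I will increase until his breathing repeatedly slows by more than a fifth, probably around 1 mA, and I expect little change in pulse. Then we can close and book his awake check for about two weeks later.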